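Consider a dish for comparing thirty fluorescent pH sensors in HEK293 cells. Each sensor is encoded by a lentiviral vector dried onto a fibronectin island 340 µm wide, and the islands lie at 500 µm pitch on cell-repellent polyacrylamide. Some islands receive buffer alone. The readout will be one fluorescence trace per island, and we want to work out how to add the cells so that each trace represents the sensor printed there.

A cell expresses the wrong sensor if foreign vector reaches it, or if it picks up vector elsewhere and relocates. Either route requires crossing a gap of 500 − 340 = 160 µm.

If vector dissolved and diffused freely, washing away the excess should help. However, it appears to remain mainly on the surface, transducing cells that settle there. A preliminary wash then has little free vector to remove, while supplying flow that could dislodge some and carry it across. A wash after attachment can also transport loosely held cells, and it offers little benefit because the gel already confines growth.

It follows that we should minimise liquid movement. Add cells gently to the unrinsed print at about 40% confluence, allow 30 still minutes at room temperature, and transfer to 37 °C with the medium unchanged.

This mechanism is untested and does not predict how much rinsing costs. Measure contamination after two to three days as C = fluorescent cells / total cells on buffer-only islands, and accept a rinse only if it lowers C within one print run.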